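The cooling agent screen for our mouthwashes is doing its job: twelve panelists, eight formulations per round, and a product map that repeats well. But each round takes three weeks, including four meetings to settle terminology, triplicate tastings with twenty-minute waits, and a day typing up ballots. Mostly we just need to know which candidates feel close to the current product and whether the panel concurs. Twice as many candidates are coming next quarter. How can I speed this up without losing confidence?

I'd switch to a difference-from-control screen and save full profiling for the two or three finalists. Have your twelve panelists rate each candidate against the current product from 0 (no difference) to 10, at fixed times such as one and five minutes, so you catch lingering cooling. Include a blind control and a known different formulation each round, and balance the order.

Replace the four meetings with one refresher using your existing vocabulary, and collect ballots on a phone or tablet form. Keep the twenty-minute waits, because cooling carries over. To avoid doubling those waits, present the labeled reference once at the start of each session.

If you still want a map, add a word checklist. Calculate distances between formulations within each panelist's own ticks, correlate them across panelists for agreement, then scale each person's to a maximum of 1 and average. One person's icy can be another's fresh, so terminology needn't be settled. This may miss subtle differences, so check it on previously mapped formulations.

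Before cutting replicates, reanalyze past rounds using only the first tasting, then the first two. If the same candidates land near the current product, use that smaller number. Sixteen candidates tasted once is 16 tastings per panelist plus controls, against 24 now, and you can repeat just the borderline ones.

Report each candidate's mean difference relative to the blind control, with a confidence interval and how many panelists called it close. Set that cutoff beforehand by running a few previously mapped formulations. If the screen misplaces them, fall back on rating your four or five most discriminating attributes, which also tells formulators what to change.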